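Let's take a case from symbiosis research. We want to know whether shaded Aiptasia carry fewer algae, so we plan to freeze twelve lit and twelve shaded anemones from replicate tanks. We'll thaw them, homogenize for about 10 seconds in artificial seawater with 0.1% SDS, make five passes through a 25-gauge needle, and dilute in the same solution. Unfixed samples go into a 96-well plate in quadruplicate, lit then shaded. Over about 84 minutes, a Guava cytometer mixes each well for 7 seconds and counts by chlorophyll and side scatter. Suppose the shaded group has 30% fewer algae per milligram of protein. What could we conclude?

We could conclude that shading lowered the density of algae, by about 30% relative to protein, provided the difference stands clear of the variation among tanks. We would average the four wells for each anemone and treat tanks as the replicates for the light treatment.

We might pause over the reading order, since the shaded samples wait about 42 minutes longer on average, unfixed and in detergent. To explain the result, nearly a third of the algae would have to disappear from the count in that time. But these algae have tough walls, and 0.1% SDS disperses host tissue while leaving them countable. Their chlorophyll fluorescence is far above that of host debris, so modest fading would not move them out of the gate. They do settle, but each well is resuspended just before it is read. Freezing and shearing are the same for both groups.

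We therefore have no good reason to blame the order, and can report that shaded anemones carry fewer algae per milligram of protein.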